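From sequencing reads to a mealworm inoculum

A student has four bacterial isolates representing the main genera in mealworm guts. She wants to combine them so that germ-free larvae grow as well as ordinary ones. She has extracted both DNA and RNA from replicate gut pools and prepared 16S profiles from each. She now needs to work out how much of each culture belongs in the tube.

Suppose taxon i has nᵢ cells, each containing kᵢ templates. Its read share is approximately nᵢkᵢ/Σnⱼkⱼ, which matches its cell share when k is uniform.

For DNA, k counts gene copies. For RNA, it counts ribosomes, which vary widely with taxon and growth. Pipetting RNA shares therefore oversupplies ribosome-rich members, potentially pushing survival below germ-free levels.

She should use mean DNA abundances d, mixing equally dense viable suspensions in fractions dᵢ/Σdⱼ. Because experience across labs is mixed, she must check survival and weight against natural-community and germ-free controls.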